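A fading spot on a peptide array looks like proof that an enzyme has removed a phosphate, since the stain is an antibody that recognises it. Yet an enzyme mutated to be inactive can fade many spots too, for reasons unknown. Comparison with buffer alone can therefore overcount the enzyme's targets.

Similarly, beetle larvae lacking a digestive enzyme survive better when fed a replacement, but boiled enzyme also helps, probably as easily reached food. In both cases, adding a material does more than supply the activity of interest.

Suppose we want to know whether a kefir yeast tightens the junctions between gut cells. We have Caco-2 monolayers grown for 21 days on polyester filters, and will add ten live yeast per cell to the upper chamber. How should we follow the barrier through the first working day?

Electrical resistance across the layer, called TEER, is the tempting choice. But yeast, like those proteins, bring their substance along with their activity, and a medium-only control lacks both. On Caco-2 cells, harmless and harmful yeasts alike raise TEER for about six hours, possibly by piling up on the surface. We could announce tightening while the junctions were opening.

A harmless comparison yeast helps expose this, much as boiled enzyme does, but there is no established correction, so the measurement itself must change. Add Lucifer Yellow dye at 1 mg/mL with the yeast, and read fluorescence beneath the filter at the start and hourly for at least seven hours. A reliably smaller gain than in untreated monolayers supports tightening, and a larger one shows leakage. Keep TEER for checking monolayers beforehand and for cell-free treatments.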